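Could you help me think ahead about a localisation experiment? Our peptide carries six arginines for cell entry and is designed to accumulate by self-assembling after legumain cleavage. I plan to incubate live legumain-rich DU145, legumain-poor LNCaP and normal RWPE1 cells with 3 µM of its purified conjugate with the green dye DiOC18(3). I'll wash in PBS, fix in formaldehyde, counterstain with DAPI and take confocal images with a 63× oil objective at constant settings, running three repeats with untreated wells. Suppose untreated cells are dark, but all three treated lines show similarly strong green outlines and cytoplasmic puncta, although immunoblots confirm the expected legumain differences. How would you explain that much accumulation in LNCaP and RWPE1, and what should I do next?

The most likely explanation is that the dye is anchoring your conjugate in membranes, independently of legumain.

Could the label alone account for that much signal? A water-soluble dye would mostly wash away, but DiOC18(3) is a membrane stain with two 18-carbon tails, and micromolar amounts label cells brightly. Membrane insertion gives outlines, endocytosis gives puncta, and both survive PBS and formaldehyde. The arginines add further nonspecific binding. These images therefore cannot tell you whether assembly occurred.

Remake the probe with a hydrophilic dye such as Alexa Fluor 488. Then compare the three lines after a washout period, including free dye, a non-cleavable analogue and a legumain inhibitor. Cleavage-dependent retention should favour DU145.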